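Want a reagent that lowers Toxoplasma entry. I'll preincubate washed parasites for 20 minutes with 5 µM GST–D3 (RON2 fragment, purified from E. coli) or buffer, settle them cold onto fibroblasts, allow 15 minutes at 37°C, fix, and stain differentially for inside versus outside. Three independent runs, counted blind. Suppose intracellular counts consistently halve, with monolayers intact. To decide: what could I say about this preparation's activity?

I could say that this GST–D3 preparation, at 5 µM with a 20-minute preincubation, reproducibly cuts Toxoplasma entry into fibroblasts by about half relative to buffer. That is the activity I wanted.

Differential staining separates parasites that entered from those merely stuck to the surface, and 15 minutes is far too short for replication to affect the counts. Intact monolayers rule out loss of host cells as the explanation, while three independent, blinded runs make chance or scoring bias unlikely.

Could the GST tag or something carried over from E. coli be responsible? Soluble GST has no obvious way to block invasion, whereas D3 binds AMA1 and should compete with the parasite's own RON2 as the moving junction forms. More to the point, the tag and any contaminants are part of the preparation being tested, so the statement holds even if they contribute. Their role would matter for assigning the effect to the D3 sequence itself. For my purpose, I can use this preparation as a partial entry inhibitor under these conditions.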